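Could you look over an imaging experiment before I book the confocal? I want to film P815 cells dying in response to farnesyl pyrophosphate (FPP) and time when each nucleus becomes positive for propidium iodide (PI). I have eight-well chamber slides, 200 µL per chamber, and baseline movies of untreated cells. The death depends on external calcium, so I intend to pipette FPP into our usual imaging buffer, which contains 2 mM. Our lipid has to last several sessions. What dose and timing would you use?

Start each movie by adding calcium to cells that have already had FPP. In your imaging buffer the lipid can precipitate, probably leaving less for the cells, even if your stock is calcium-free.

1. Wash twice with calcium-free PBS, and let the cells settle in 160 µL of 0.9% NaCl containing 2.5 µg/mL PI.
2. Take baseline images, then gently mix in 40 µL of 5× FPP in saline.
3. Leave each chamber for 10 minutes while you choose fields. No new nuclei should light up.
4. Mix in 4 µL of 100 mM CaCl₂, giving about 2 mM. Call this time zero, and image every 30 seconds for an hour.

Try 6, 9, 12, 18 and 30 µg/mL. Expect a threshold near 10 µg/mL, several times lower than in calcium-containing buffer, with earlier death at higher doses.

Use your remaining three chambers for FPP alone, calcium alone, and calcium before 12 µg/mL FPP in saline. That last chamber matters because other buffer differences could contribute to the saving. Look for precipitate in transmitted light, too.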